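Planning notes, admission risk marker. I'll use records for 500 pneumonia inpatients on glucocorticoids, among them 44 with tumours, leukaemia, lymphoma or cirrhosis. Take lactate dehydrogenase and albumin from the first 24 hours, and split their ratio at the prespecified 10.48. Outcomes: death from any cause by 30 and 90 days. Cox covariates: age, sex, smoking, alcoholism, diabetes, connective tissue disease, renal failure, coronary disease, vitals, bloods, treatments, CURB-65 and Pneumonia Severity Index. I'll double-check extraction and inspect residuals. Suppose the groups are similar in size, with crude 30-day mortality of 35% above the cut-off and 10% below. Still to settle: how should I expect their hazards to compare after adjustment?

Malignancy and cirrhosis can raise the ratio and mortality, and neither is a separate covariate. However, the Pneumonia Severity Index scores both, and only 44 patients are affected. Even if all 44 were above the cut-off and died, removing them would leave roughly 44 deaths among 206, or 21% against 10%. They can't explain the gap.

The crude hazard ratio is about ln(0.65)/ln(0.90), or 4.1. Adjustment should shrink that, since high lactate dehydrogenase and low albumin overlap with other measures of severity. I expect the high-ratio group to retain a clearly higher 30-day hazard, at a rough guess two to three times that of the low-ratio group.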